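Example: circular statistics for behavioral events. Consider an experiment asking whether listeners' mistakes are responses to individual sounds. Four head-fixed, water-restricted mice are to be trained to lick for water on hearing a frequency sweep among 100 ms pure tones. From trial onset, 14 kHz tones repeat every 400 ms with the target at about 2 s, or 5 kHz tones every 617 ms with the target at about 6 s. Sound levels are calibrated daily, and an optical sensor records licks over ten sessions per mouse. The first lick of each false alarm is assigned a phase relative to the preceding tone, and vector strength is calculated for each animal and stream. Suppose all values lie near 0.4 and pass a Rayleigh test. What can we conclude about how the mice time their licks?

A vector strength of 0.4 means that first licks cluster moderately at one phase of the tone cycle. Since the tones occur at fixed times, could a mouse produce this by timing its lick from trial onset?

For roughly Gaussian timing, a value of 0.4 requires a standard deviation of about 0.22 cycles, or roughly 85 ms in the fast stream and 130 ms in the slow one. A mouse anticipating the targets at 2 s and 6 s would therefore need a precision of about 4% and 2%. Interval timing in mice is much coarser, with a spread of roughly 20% or more of the interval. That would scatter licks with standard deviations of at least one full cycle, leaving vector strength near zero. Timing the target from trial onset cannot explain the result.

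We can conclude that, in all four mice and both streams, false alarms are time-locked to the tones. At least some of the mistakes are responses to individual sounds.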